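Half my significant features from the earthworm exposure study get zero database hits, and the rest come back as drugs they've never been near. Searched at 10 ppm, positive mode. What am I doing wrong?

Most likely you're searching isotopes, adducts and in-source fragments as though each were [M+H]+, which produces both misses and nonsense hits. Group coeluting, correlated features with CAMERA, then search the inferred neutral masses, keeping lone ions as tentative [M+H]+. For a quick check, look at your top ten features for coeluting partners 1.003 (carbon isotope), 21.982 (sodium), 17.027 (ammonium) or 18.011 (water loss) apart. If partners show in the raw spectra but not in your table and you used XCMS centWave, try repicking with prefilter = c(0, 0), since the default can drop weak adducts, at least on TripleTOF data.

The next suspect is the database. Broad collections are full of drugs, and a mass match alone is weak evidence. Search LIPID MAPS and the endogenous subset of HMDB, plus your own list of the exposure chemical and its likely metabolites.

Also check calibration using internal standards or known metabolites such as betaine (118.0863) and phenylalanine (166.0863). If they're consistently off by more than about 5 ppm, recalibrate and search again. If they're within 2 or 3 ppm, tighten the search to 5. Drop anything that isn't at least three times higher than your blanks.

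Plenty will still be unnamed, which is normal because earthworm metabolites are poorly covered. Get MS/MS on your best 10 to 20 features from a pooled sample, search it against MassBank or GNPS, and use SIRIUS for formulas and compound classes. Confirm the ones your conclusions depend on with standards.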